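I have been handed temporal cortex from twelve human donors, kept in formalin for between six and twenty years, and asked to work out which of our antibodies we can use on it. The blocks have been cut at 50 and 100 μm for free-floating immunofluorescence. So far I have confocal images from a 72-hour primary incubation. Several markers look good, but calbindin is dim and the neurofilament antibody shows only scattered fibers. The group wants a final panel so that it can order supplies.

Before I cross off either antibody, I need to give it more rounds of fresh primary. In tissue fixed this long, a usable antibody can still label faintly, or only at the cut faces, after 72 hours. It may be getting depleted, or diffusing slowly through cross-linked tissue. If I read that as epitope loss, I could discard good reagents.

I will allow about eleven days, with no retrieval or clearing.

1. I will take adjacent sections, including some from the twenty-year brain, and reserve no-primary controls.
2. Autofluorescence hides weak signal, so the unlabeled sections will spend 18–24 hours in phosphate-buffered saline under a 30-watt ultraviolet lamp.
3. I will permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
4. Sections will get one, two or three 72-hour rounds of primary, shaking at 4 °C. Each time I will make it up fresh in blocking solution at an ordinary 1:200–1:250. My starting expectation is two rounds for 50 μm and three for 100 μm.
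5. After washing, I will apply secondary for two hours at room temperature, repeating with fresh secondary for the 100 μm sections.
6. I will collect stacks at identical settings and plot background-subtracted signal against depth.

A sag in the middle would point to incomplete penetration, while a steady fall away from the objective would point to optical loss. I will keep the fewest rounds that give the right morphology and even labeling. Only if three fail will I order a different antibody against that target.

The evidence for this is mostly qualitative and mostly at 50 μm, so each antibody needs its own check at 100 μm. I also cannot claim that it beats stronger antibody or one equally long soak unless I try those alongside it.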